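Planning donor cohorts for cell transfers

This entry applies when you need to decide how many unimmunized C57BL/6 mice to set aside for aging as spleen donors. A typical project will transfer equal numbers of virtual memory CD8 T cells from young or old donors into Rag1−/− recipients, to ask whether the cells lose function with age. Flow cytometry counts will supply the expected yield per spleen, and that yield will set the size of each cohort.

1. Pilot a few donors per age, adding extra mice beyond 20 months. Old animals vary widely, and results differ from lab to lab, so you need figures from our colony.
2. Put anti-Ly49C/F/I/H (14B11) in a channel of its own. The standard gate includes Ly49+ cells that age and function differently, so equal doses can contain unequal mixtures.
3. Gate live singlet CD8 T cells, then CD44hi CD122hi CD49dlo cells, and record each donor's Ly49+ share, f. Ly49− yield is gated cells per spleen × (1 − f), before sorting losses.
4. Compare the ages with and without Ly49+ cells. This is the key step, because a healthy total can conceal a shortage of the fraction you need. If the answer changes materially, report both fractions and the total.
5. Divide the cells required by the recoverable yield per donor, and round up. Use the total yield if Ly49+ cells are scarce and make little difference. Otherwise, plan separate sorts at every age and reserve enough donors for the scarcest fraction you will transfer.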